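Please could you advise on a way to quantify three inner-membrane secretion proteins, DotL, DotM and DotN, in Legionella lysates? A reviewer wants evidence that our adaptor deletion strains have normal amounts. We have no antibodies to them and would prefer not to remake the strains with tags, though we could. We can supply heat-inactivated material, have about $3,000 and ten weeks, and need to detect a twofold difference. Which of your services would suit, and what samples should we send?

Targeted mass spectrometry by parallel reaction monitoring (PRM) is the best fit, with samples from two growth phases. Without IcmS, DotL is normal during exponential growth but is degraded as cells enter stationary phase, so harvest time could decide your answer. DotM and DotN may fall with it, and ΔicmW needs checking separately.

PRM needs no antibodies or tags and should comfortably resolve a twofold difference. I'd aim for two or three unique peptides per protein, normalized to several housekeeping proteins, with another Dot/Icm component for comparison.

Start with a pilot on wild type to establish which peptides are measurable. DotN is the smallest and will offer the fewest candidates. Crude heavy-labeled peptides are worthwhile for confirming identity and improving precision, but you don't need expensive absolute quantification standards. Allow roughly two weeks for the pilot, four for synthesis and two for measurement and analysis. Your budget is plausible for about 12 to 16 samples, subject to a quote, so we'd run the phase used in your infections first and hold the other in reserve.

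Please send four independent cultures per strain, plus two spare wild-type pellets for the pilot. Grow them together, sample each in late exponential and stationary phase, matching one harvest to your infections, and record the ODs. About 2 to 5 OD600 units per pellet is ample. Wash twice in PBS, apply your validated heat inactivation identically to every sample, freeze, and ship on dry ice with the inactivation documentation. Send whole cells and keep any liquid they were heated in, because heat can aggregate membrane proteins and clearing a lysate could discard your targets. SDS extraction followed by S-Trap or SP3 digestion suits this material.

If the pilot detects all three proteins well, data-independent acquisition is a good alternative that avoids peptide synthesis and also covers much of the remaining secretion system. I'd keep chromosomal tagging as a last resort, since tags can disturb function, especially at the DotL C terminus where the adaptors bind.

For the reviewer, report each mutant to wild-type ratio with its growth phase and 95% confidence interval. An interval lying entirely between 0.5 and 2 supports the absence of a twofold change, which a nonsignificant p value alone does not. If DotL is low, repeat any key translocation assays with inducible reporters in late exponential phase, including an adaptor-independent control such as RalF.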